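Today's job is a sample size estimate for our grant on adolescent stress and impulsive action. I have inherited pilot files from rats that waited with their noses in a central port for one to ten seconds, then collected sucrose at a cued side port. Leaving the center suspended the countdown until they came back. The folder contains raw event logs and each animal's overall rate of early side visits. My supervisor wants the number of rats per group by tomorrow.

I need to settle the outcome before calculating power. Early side visits leave out occasions when a rat starts to go and then returns. Those are usually several times more numerous, so I could budget a large experiment around a measure that misses much of the effect.

I will extract two counts from the logs: quick withdrawals and returns before the cue with no side visit, and side entries before the cue. Duration limits for sensor noise and wandering off get set blind to treatment, as does the boundary between short and long holds. Excluding correction trials, I will compute events per trial for each rat and hold category, counting repeats.

Next I will estimate variability and within-rat correlation, then simulate power for the smallest worthwhile stress effect and its interaction with hold length. Both outcomes belong in the proposal, with particular attention to long waits.

Canceled responses are not proven to be more sensitive in every setting. I will inspect both distributions for extreme rats and give sample sizes across a range of plausible effects.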